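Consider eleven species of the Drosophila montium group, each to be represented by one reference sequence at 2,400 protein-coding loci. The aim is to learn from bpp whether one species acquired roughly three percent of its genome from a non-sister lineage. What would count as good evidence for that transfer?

Begin with how the alignments arise. Each locus has its own genealogy, which can depart from the species tree through ancestral sorting or gene flow. A weak event redirects only a small minority of those genealogies.

The program assesses that minority against the background its model predicts:

B = P(data | event, background) / P(data | no event, background).

Adding species changes the data and the background, while adding other events changes the background again. Nothing forces B to stay put. In Drosophila coding data, a weak event can indeed pass from decisive support in a triplet to decisive rejection in the clade. Why it does so is unknown.

It follows that both choices must be varied. Using a random half of the loci and fixed priors, fit three, about five and all eleven species, retaining the lineages involved. Fit the larger sets with and without other major events. Read B above 100 as support and 0.01 or below as rejection. Confirm a unanimous verdict on the remaining half, and report mixed or intermediate results as unresolved.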